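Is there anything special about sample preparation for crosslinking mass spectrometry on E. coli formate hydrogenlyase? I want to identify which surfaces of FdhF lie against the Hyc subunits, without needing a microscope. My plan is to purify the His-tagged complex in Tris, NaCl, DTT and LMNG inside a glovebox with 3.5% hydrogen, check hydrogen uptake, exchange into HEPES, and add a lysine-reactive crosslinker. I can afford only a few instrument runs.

A crosslinked peptide pair arises when two subunits are close together at the moment you add the reagent, so FdhF has to survive the purification first. In your glovebox essentially none of it will. Hydrogen uptake will look excellent anyway, and you would get links among the Hyc subunits with next to nothing from FdhF. My money is on the reduced complex being worse at holding it.

Run the same purification in air, which leaves FdhF on part of the population. Collect the earlier main gel-filtration peak, check that an 80 kDa band co-elutes, and confirm that it is FdhF by mass spectrometry. Check again after moving into HEPES, because retention can change with the buffer. Hydrogen-free nitrogen is something I'd treat only as a first try, run beside air on the same cells.

Expect uptake to drop around 20-fold, with an impaired [NiFe] site and more loss of HycC and HycD. Spend your runs on the air-purified sample once FdhF is confirmed, and report the links as belonging to the air-exposed complex.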